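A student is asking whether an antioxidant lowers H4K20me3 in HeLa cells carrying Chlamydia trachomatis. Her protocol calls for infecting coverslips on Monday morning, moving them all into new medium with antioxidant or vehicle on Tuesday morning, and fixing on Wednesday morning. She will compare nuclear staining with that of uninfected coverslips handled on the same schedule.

**What does Tuesday's step do besides deliver antioxidant?** It refeeds the cells, which alone partly suppresses Wednesday's hypermethylation and leaves less for the antioxidant to lower.

**Would her vehicle control expose this?** No. It gives a fair comparison, but it has been refed too. Only infected coverslips left undisturbed reveal the missing signal.

**What should she change?** She should add undisturbed coverslips and mix antioxidant or solvent into each treated well's own medium. The advantage of this route is inferred, so she should confirm that vehicle and undisturbed coverslips stain alike.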